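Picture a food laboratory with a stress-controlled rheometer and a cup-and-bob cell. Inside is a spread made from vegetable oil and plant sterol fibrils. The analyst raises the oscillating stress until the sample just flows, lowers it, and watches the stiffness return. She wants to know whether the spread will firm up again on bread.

Ask what strain her sample actually reached. Whatever the instrument, fibrils can flow at 100% and reconnect, yet scarcely heal after several hundred percent, which a knife easily delivers. Flow is no proof of destruction.

She should adjust the stress to reach measured strains of 100%, 200% and upward to 700%, holding each for three minutes, then probing gently for thirty. Recovery is G′ as a percentage of its unsheared value, and the severe end matters most. Evidence for that endpoint is limited, so she should check both extremes using fresh spread and roughened surfaces.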